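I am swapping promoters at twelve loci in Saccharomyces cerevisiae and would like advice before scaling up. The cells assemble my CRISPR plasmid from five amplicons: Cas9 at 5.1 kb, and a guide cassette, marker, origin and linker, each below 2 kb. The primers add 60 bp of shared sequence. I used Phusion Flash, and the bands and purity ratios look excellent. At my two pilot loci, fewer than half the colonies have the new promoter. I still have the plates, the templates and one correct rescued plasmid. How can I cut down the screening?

Start by finding out whether the Cas9 amplicon has both of its overlaps. Products longer than 3–4 kb can be incomplete at their tips, and 60 bp missing from 5.1 kb escapes both routine gels and absorbance readings. Cells can still form a selectable circle without that fragment, probably by end joining, and grow unedited.

1. For all five amplicons, design a primer pair of about 20 nucleotides each, matching the outermost bases of the overlaps. This placement is essential. Internal primers would miss the defect, and your long primers would restore the lost sequence.
2. Purify and dilute each amplicon, then use it as template with its short pair. Run a no-template reaction and your rescued plasmid in parallel.
3. Read each result against the controls. A band from the plasmid alone suggests incomplete ends. No band from either means the test needs troubleshooting. A band from the amplicon, with a clean blank, shows that at least some molecules are complete.
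4. Make any failing amplicon again from the original template with a different polymerase, then repeat the test. PrimeSTAR GXL is a sensible start despite its higher stated error rate. Try this before padding primers or splitting the cassette. Phusion can stay in use for pieces that pass.
5. Transform about 50 fmol of each verified plasmid piece, which is roughly 170 ng for Cas9, with 500–1000 ng of each donor.
6. Calculate edited colonies divided by all colonies tested, since growth does not prove assembly.
7. In unedited colonies, run PCR across all five plasmid junctions. If the two flanking one piece are repeatedly absent, remake that piece.
8. Sequence any plasmid you intend to reuse.

Even with good fragments, allow for up to about half the colonies being unedited, depending on the locus. This advice rests on narrow evidence, and the cause of the incomplete ends is unknown, so compare old and new preparations at a pilot locus first.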